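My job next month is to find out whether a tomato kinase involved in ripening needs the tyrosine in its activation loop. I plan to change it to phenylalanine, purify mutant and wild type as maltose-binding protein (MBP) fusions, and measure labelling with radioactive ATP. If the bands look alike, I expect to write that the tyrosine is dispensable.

That sentence would claim more than one fusion can tell me. Arabidopsis SnRK2.6 Y182F is active in vitro with MBP but nearly dead with glutathione S-transferase (GST), although wild type works with either. The tag itself may not be responsible, and my kinase may behave differently, but I have reason to check.

So I need sequence-verified wild type, mutant and kinase-dead protein with each tag. I'll run a short time course at equal molar amounts on one gel, then repeat with fresh preparations. Using linear rates, I'll calculate (mutant − dead)/(wild type − dead) for each tag, keeping autophosphorylation apart from substrate phosphorylation.

Ratios that agree within preparation scatter can be reported with the tags named. A reproducible gap means the effect is construct-dependent. In that case I'll treat the mutant as impaired and try reassaying with the tags cleaved, though folding differences could survive cleavage.

The word "dispensable" stays out of my report until the mutant, driven by its native promoter, rescues null tomato plants as wild type does at comparable protein levels.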